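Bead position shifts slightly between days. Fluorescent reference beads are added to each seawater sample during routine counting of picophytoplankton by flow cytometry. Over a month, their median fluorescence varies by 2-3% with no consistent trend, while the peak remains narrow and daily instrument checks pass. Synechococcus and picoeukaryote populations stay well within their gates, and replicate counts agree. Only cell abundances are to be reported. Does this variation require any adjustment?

No adjustment is needed. A 2-3% shift in bead fluorescence over a month is normal, and typically reflects small changes in laser output, temperature and fluidics. With a narrow peak, no trend and passing daily checks, your instrument is behaving well.

Abundance depends on the number of events in each gate and the volume analysed. Your populations stay well within their gates, so a shift this small changes neither. Normalising to the beads would matter if you were comparing fluorescence or scatter per cell between days.

Keep the same settings and carry on logging the bead median and peak width. It would only be worth looking again if:

- The median drifts steadily or jumps well outside its usual range, say by 10%. Check first for a new bead lot or changed settings.
- The peak broadens or splits, which usually calls for clearing bubbles and cleaning the flow cell.
- The dimmest Synechococcus approach the trigger threshold, where cells could go uncounted.

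Keep up your usual flow rate or volume calibration, since that feeds directly into cells per mL. For the methods, it is enough to say that beads were added as an internal reference and that their median fluorescence varied by about 3% or less.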